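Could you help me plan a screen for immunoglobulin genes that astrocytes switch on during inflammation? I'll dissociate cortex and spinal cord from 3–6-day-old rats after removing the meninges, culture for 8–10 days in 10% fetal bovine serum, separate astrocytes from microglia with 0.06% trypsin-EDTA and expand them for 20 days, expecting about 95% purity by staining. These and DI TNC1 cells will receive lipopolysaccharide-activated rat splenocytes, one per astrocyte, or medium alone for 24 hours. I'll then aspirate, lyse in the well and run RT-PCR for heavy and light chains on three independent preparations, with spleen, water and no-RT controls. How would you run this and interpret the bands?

Suppose the screen yields convincing heavy- and light-chain bands in stimulated wells, with perfect controls, yet the astrocytes made none of them. Spleen shows that the PCR works, while water and no-RT controls exclude reagent contamination and genomic DNA. None identifies the cell that supplied the RNA.

One candidate is B cells carried over from the dissection. These are scarce in neonatal nervous tissue and unlikely to survive a month of feeding and passaging without lymphoid support. They would also probably show in unstimulated primary cultures, and could not explain bands in DI TNC1.

The much larger source is the stimulus. Lipopolysaccharide activates splenic B cells and drives some towards plasmablasts, which carry thousands of immunoglobulin transcripts each. Activated lymphocytes stick to astrocytes, and aspiration leaves these behind to be lysed. Even 1% retention would mean roughly 1,000 splenocytes per 100,000 astrocytes, far more than RT-PCR needs. The 95% purity describes the culture before this addition. Because medium-only wells receive no splenocytes, carryover would look exactly like induction, reproducibly and in both astrocyte types.

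As planned, the stimulated wells will very probably give bands from splenocytes, and these cannot be credited to astrocytes. The screen should instead use splenocytes above a 0.4 µm insert, or centrifuged and filtered conditioned medium, with a lipopolysaccharide-only arm. Astrocyte-free wells given the same treatment, and lysates collected immediately after adding conditioned medium, will help reveal transferred RNA. Cultures should be washed before lysis and tested for Cd79a, Ptprc and Jchain. Bands that rise over time without lymphoid markers merit sequencing to distinguish germline or truncated transcripts from rearranged ones, with diverse V(D)J junctions pointing to B cells. Candidates should then be localized by RNA in situ hybridization with an astrocyte marker, which is essential if direct contact is retained.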